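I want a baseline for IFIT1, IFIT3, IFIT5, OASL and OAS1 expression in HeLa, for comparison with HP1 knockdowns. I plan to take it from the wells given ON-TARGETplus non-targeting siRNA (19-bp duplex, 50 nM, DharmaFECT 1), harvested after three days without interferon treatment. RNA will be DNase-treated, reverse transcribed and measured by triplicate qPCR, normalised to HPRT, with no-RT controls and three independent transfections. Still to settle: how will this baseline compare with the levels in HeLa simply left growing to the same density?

A HeLa cell in the control well first meets cationic lipid complexes, takes them into endosomes over several hours and releases some duplex into its cytoplasm. Since all five genes are interferon-stimulated, the main question is whether it mistakes this RNA for a virus. The duplex is poorly suited to that. At 19 bp, and lacking a 5′ triphosphate, it is a weak ligand for RIG-I and too short to activate PKR or MDA5 efficiently. Endosomal TLR7 and TLR8 can recognise short RNAs, but these pathways are largely a feature of immune cells and contribute little in HeLa. The chemical modification of the duplex gives no reason to expect greater stimulation.

The cell also experiences membrane stress from the lipid. Heavy toxicity could release nucleic acids and provoke interferon signalling, but 50 nM siRNA with DharmaFECT 1 is an ordinary condition for this line. To shift the baseline materially, a response would have to be both substantial and still present at harvest. By then the cell has had three days and roughly two or three divisions, so a small early disturbance should mostly have faded.

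During those days it also becomes more crowded and conditions its medium, which can alter basal expression. Cells grown to the same density share that experience, provided feeding is similar. The few minutes of washing and lysis are too brief for appreciable induction, so the RNA should reflect the resting culture.

The non-targeting wells should therefore show about the same low basal levels of IFIT1, IFIT3, IFIT5, OASL and OAS1 as untreated HeLa, with any differences probably within roughly twofold and no coordinated induction. They are the appropriate baseline for the HP1 knockdowns because they share the transfection procedure.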